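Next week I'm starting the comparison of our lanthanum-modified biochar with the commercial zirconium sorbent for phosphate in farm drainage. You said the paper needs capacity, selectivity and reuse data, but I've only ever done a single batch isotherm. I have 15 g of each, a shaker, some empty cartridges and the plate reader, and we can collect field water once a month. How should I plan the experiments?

Run batch tests first, then cartridges, with both sorbents sieved alike and tested in triplicate with blanks.

1. For capacity (2 g each), shake 40 mg in 40 mL at pH 7, using eight concentrations from 0.5 to 100 mg P/L. Check beforehand that 24 hours reaches equilibrium.
2. For selectivity (2 g), test 2 mg P/L with sulfate, bicarbonate, nitrate and humic acid separately at field levels, then filtered drainage.
3. For reuse (3 g), run five cycles in 1 g cartridges, stripping with 0.5 M NaOH and rinsing to neutral. Load with real or simulated drainage, since concentrated pure phosphate may strip differently. Lanthanum phosphate may strip poorly, so measure recovery too. If the zirconium sorbent loses uptake, try 0.1 M HCl after stripping to reprotonate it.
4. Use the remainder for field water breakthrough and repeats, sending some effluent for lanthanum analysis.

Measure phosphate by molybdenum blue at 880 nm, neutralizing strips first. Refrigerate field water and remeasure it before use.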